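Seeing a high bone-breakdown marker in a dense-boned mouse, you might decide that its bone-removing cells are vigorous. They can be almost inactive, with the blood level probably raised by how many of them the extra bone supports. Any aggregate reading can confuse how many contributors there are with what each does.

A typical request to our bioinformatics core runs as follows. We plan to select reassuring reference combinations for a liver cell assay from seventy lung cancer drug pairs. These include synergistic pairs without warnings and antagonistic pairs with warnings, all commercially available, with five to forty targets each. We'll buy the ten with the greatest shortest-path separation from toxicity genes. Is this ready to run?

This ranking also pools unequal numbers of contributors, so abundance could masquerade as activity. Targets correspond to the bone cells, and closeness to the blood marker. Pairs with few or peripheral targets may look remote from everything, although that explanation is untested. Your supposedly harmless references could then include the very pairs that carry warnings.

Please revise the plan. Antagonistic, flagged pairs tend to lie farther from both toxicity and disease genes than synergistic, unflagged ones, so distance is no assurance of safety. Bone researchers can measure activity per cell, but adjusting for target count isn't known to repair this ranking.

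Ask us for network propagation followed by enrichment. We use STRING edges above 400 and a restart probability of 0.5, then test non-seed genes above the probability elbow. Shortlist unflagged pairs with low liver injury and general toxicity enrichment, and confirm them in cells, since prediction is only moderate. Leave cardiotoxicity and neurotoxicity scores out of the selection, as they can still point backwards.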